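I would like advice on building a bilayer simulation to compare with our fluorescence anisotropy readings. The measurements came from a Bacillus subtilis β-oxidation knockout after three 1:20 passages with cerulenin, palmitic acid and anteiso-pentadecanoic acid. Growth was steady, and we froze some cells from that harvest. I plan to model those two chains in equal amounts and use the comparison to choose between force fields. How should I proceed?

Establish the composition before simulating anything, or you could reject a good force field for failing to reproduce a different membrane. Three passages dilute old lipid 8,000-fold, but dilution says nothing about chains synthesized along the way. Steady growth does not settle the matter either.

Send the frozen cells for fatty acid methyl ester GC/MS. Quantify anteiso-17:0 and the iso-branched species, which were absent from your feed, as well as the ratio of the two supplied chains. Use those abundances in the model for your existing readings. If the sample is unusable, describe the readings as coming from third-passage cells with an undetermined native fraction.

For a true two-chain benchmark, expect to need something like five to eight passages for the cells to adjust and lose their own chains. This is only a loosely established range, so take a GC/MS profile each round and stop when native peaks meet your tolerance. Check the inhibitor each round with a parallel culture denied fatty acids, and retitrate if it grows. Then measure anisotropy and composition on the same harvest.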